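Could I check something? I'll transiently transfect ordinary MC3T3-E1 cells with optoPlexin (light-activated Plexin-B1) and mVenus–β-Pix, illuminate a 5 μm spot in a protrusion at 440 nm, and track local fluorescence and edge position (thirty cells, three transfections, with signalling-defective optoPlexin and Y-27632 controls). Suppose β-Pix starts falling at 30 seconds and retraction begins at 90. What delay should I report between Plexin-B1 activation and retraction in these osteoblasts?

Your clock starts with the light, and optoPlexin recruitment should take only seconds to a few tens of seconds. The observed delay is therefore 90 seconds from illumination, while 60 seconds is the interval from β-Pix loss to retraction.

The larger concern is what the reporter does. These cells retain their own β-Pix, so mVenus–β-Pix adds to the pool of an active Rac/Cdc42 exchange factor that supports protrusion. If retraction requires local β-Pix activity to fall below a threshold, the surplus takes longer to clear, and what remains keeps driving the edge after fluorescence starts falling. Transient expression can easily exceed endogenous levels severalfold, so a shift of tens of seconds is plausible, as a rough estimate. Neither control would reveal it, since both test the pathway while retaining the extra β-Pix.

Report 90 seconds only as the illumination-to-retraction delay in cells overexpressing β-Pix. The delay in otherwise unaltered osteoblasts is probably shorter, by an amount these data cannot give. Measure it with optoPlexin and plain mVenus or an inert membrane marker under identical illumination, timing recruitment as well, and check whether the delay in your β-Pix cells increases with reporter brightness.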